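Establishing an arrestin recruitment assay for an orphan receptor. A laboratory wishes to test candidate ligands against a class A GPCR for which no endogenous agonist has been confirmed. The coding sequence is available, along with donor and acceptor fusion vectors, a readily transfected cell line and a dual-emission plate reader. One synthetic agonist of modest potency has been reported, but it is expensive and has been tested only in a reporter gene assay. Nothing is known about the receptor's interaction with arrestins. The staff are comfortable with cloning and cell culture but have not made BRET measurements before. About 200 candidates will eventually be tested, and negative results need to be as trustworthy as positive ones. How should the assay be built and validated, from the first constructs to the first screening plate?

I would build the assay around a well-characterised control receptor first, then use the synthetic agonist to establish whether the orphan recruits arrestin at all. Until it does, negatives mean little.

Fuse RLuc8 to the orphan's C terminus through a short linker, and use Venus-tagged beta-arrestin 1 and 2. Make the reverse orientation too, and matching vasopressin V2 receptor constructs as the control. Sequence everything and confirm surface expression with an N-terminal epitope tag.

Start with 50 to 100 ng donor plasmid per six-well dish well and a 2 to 20-fold acceptor excess, keeping total DNA constant. The next day, replate 30,000 to 50,000 cells per well in white, poly-D-lysine-coated 96-well plates. At 48 hours, change to HEPES-buffered HBSS, add fresh 5 µM coelenterazine h, wait five minutes and read near 480 and 530 nm at 37 °C. Divide acceptor by donor emission and subtract the donor-only ratio. Practise until vasopressin gives reproducible curves.

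Next, confirm that the synthetic agonist activates the tagged orphan in the reporter assay, with untransfected receptor controls. Conserve it by freezing single-use aliquots and comparing constructs at one near-maximal concentration over 30 minutes, then run a full curve on the best pair. If the response is small and basal BRET is high, the orphan may be constitutively active, in which case excess acceptor-tagged receptor can occupy the arrestin beforehand and hide agonists. Check by titrating receptor plasmid from 1,000 ng down to 1 ng against 100 ng donor-tagged arrestin, and keep the level with the largest reproducible agonist response. If recruitment is weak with a low baseline, coexpress GRK2 or GRK5, then try appending the V2 receptor tail, remembering that hits will need confirming on the native receptor. If nothing works, screen by mini-G recruitment or the reporter assay.

Before screening, aim for a Z′ above 0.5 on three separate days, and check that blinded wells spiked with a low agonist dose are detected. Test candidates at 1 and 10 µM in triplicate on two days, with matched DMSO and the orphan agonist on every plate. Inspect both raw channels for interference, and counterscreen hits against V2. Retest negatives with an EC80 of agonist to reveal antagonists, and in a G protein assay, since a real ligand may not recruit arrestin.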